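Skimming the equations for gut microbes fitted as proportions, I would have guessed that treating total abundance as constant mainly spoils the interaction terms. Yet when the total swings widely, growth rates can suffer most, possibly because, as intercepts, they soak up the neglected variation.

Brain spectroscopy has something similar. Leave macromolecules out of the shapes fitted to a spectrum, and the shape for the neurotransmitter GABA can widen, probably taking in their signal. The fit looks clean, but the estimate is probably high. In both cases, an error in what was imposed seems to surface in what was estimated.

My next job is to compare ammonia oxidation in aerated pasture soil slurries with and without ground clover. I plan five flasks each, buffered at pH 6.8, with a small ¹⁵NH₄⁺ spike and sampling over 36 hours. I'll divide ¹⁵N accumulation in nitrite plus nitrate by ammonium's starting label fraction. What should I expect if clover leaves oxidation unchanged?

I too am imposing a constant, and whatever I solve for must carry its error. The label fraction is my total abundance, ammonium released by decay is my omitted macromolecule signal, and the oxidation rate takes the consequences. Unlike GABA, it should come out low, because unlabelled ammonium makes each unit of oxidation deliver less ¹⁵N. If clover releases extra ammonium, I should expect apparent inhibition.

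A 10–15% drop therefore wouldn't establish an effect, even with tight replicates and straight time courses. In lake water, such a drop can vanish under nitrite labelling, probably because it reflects unequal dilution. For soil that is a suspicion to test. I'll measure ammonium's ¹⁵N fraction at 0, 12, 24 and 36 hours in both treatments, divide each accumulation rate by its own time-averaged fraction, and claim inhibition only if the difference remains.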